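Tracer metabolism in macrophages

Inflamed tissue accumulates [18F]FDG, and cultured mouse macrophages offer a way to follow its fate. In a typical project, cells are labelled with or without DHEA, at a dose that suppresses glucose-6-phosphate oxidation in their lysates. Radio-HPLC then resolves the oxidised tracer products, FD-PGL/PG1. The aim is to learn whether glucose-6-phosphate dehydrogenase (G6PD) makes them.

Inhibition measured with the natural substrate cannot predict which way this peak will move. DHEA and G6PDi-1 can raise both FD-PGL/PG1 and uptake, even where G6PD knockdown lowers the peak and hexose-6-phosphate dehydrogenase (H6PD) knockdown barely affects it. Therefore, assay lysates with glucose-6-phosphate and FDG-6-phosphate separately, each with and without drug. Then knock down each enzyme separately in intact macrophages, confirm depletion by immunoblot, and credit an enzyme only if its loss lowers the peak. The evidence comes from cancer cells and laboratories disagree, so establish the direction in your macrophages.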